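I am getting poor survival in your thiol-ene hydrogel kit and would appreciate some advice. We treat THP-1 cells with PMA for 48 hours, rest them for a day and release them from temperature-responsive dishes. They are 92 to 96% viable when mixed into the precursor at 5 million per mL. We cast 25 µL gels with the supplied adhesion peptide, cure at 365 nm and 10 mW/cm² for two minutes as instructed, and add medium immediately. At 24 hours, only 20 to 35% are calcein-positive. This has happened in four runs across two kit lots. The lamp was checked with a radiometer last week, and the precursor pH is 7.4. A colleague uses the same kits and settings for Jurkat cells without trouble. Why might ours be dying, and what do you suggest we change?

The likeliest cause is differentiating before encapsulation. PMA-treated THP-1 cells may not tolerate a cure that suits Jurkats or undifferentiated THP-1s, possibly because of radical stress. Your checks make a faulty lot or lamp unlikely.

We suggest encapsulating untreated cells with your current settings, then adding 200 nM PMA for 72 hours. Wash at least twice and rest as usual. Results vary between labs, so compare survival with your standard gel on days 1, 3 and 7, and check CD11b and CD68 against dish-differentiated cells.

If you need to differentiate first, test these in one run:

- Cure for 30, 60 and 90 seconds at the same intensity. Test cell-free gels first, and use only times that set fully, since undercuring softens the gel.
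- Increase the adhesion peptide, to about 2 mM if the formulation allows, because these cells are adherent and Jurkats are not. Extra peptide uses crosslinking sites, so recheck gelation.
- Hold cells in uncured precursor for your usual handling time, then wash and replate them beside untreated cells. If only the exposed cells die, add cells last and cast smaller batches. If both die, suspect delayed harvest injury and shorten the cooling step.

Stain at 2 and 24 hours, including a dead-cell dye. Early death that lessens with shorter exposure points to curing, while later death reduced by extra peptide points to attachment. Avoid adding thiol antioxidants such as N-acetylcysteine to the precursor, as they compete with crosslinking.

If survival remains low, try a radical-free matrix such as PEG-vinyl sulfone or collagen I.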